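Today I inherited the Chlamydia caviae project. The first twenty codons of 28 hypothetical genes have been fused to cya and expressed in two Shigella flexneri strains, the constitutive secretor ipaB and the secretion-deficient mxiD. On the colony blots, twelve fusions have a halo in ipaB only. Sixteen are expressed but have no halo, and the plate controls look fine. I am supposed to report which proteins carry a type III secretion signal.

I can call the twelve positive, but what do I know about the sixteen? Only that they are made. Secreted fusions often give no halo, even on a good plate, so all sixteen need a liquid-culture test.

I will split exponential cultures of both strains into pellet and supernatant, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot for Cya. For each construct I must also see cAMP receptor protein confined to the pellet, excluding lysis, and IpaD in the ipaB supernatant, confirming that secretion works.

Concentration could fool me, because a very abundant fusion may leave a trace without having a signal. I will therefore calculate (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands, with c the supernatant-to-pellet ratio of culture volumes loaded. There is no validated cutoff, so I need known secreted and non-secreted fusions alongside.

A clear share released only by ipaB earns "signal". Nothing, or a trace despite heavy expression, earns "no signal". Failed expression, failed controls or mxiD release leaves my call unresolved.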